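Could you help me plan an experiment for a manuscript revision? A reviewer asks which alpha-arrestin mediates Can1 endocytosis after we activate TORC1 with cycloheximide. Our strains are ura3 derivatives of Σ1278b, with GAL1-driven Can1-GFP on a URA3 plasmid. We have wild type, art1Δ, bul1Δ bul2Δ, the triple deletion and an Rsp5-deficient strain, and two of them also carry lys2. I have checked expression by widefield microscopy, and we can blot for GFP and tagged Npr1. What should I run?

Your most important decision is to grow the cells on ammonium with no Can1 substrates. Proline offers a lower TORC1 baseline, but cycloheximide then internalises Can1 even in the triple deletion, which would wrongly clear all three adaptors. That behaviour is unexplained and rests on limited data. You lose little by avoiding it, since cycloheximide pushes TORC1 above its ammonium level.

1. Restore LYS2 in the two auxotrophs so that you can omit lysine along with arginine and histidine. Arginine transport exposes the Art1 recognition site, and the weaker substrates may do the same.

2. Grow all five strains in minimal medium buffered to pH 6.1, with 10 mM ammonium sulfate as the only nitrogen source.

3. Induce with galactose. Add 3% glucose an hour before treatment to let existing Can1-GFP reach the surface.

4. Split the cultures, and give one portion 50 µg/mL cycloheximide for three hours. Leave another untreated, and give a third 5 mM arginine as your Art1 positive control.

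5. Draw two concentric ellipses on each imaged cell, just outside and just inside the plasma membrane. Divide the ring's mean intensity by the interior's. Expect cycloheximide to lower this ratio in wild type and art1Δ, with little change in strains lacking Bul1/2 or deficient in Rsp5.

6. Blot samples taken at 30 minutes. Faint ubiquitin conjugates above Can1-GFP should disappear when the responsible adaptors are missing.

7. Verify TORC1 stimulation by an Npr1 mobility shift that rapamycin prevents.

If every adaptor mutant responds, try another nitrogen source before excluding anything. Should the reviewer insist on proline, use ammonium as the stimulus in ypt6Δ derivatives, because Can1 otherwise largely recycles. Do not expect ypt6Δ to rescue the combination of proline and cycloheximide.

In your reply, specify the medium. Cycloheximide may also inhibit recycling, so avoid attributing vacuolar delivery solely to TORC1.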